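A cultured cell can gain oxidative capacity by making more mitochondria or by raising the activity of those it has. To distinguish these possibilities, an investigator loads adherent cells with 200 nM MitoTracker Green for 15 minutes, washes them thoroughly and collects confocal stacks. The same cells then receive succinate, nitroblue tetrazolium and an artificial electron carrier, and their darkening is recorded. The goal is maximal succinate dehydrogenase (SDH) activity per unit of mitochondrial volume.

These traces arise as SDH passes electrons through the carrier to tetrazolium, depositing coloured formazan. They therefore report the enzyme's condition after staining. Even routine MitoTracker Green loading can depress that rate, and neither washing nor the carrier prevents this. Treat the slopes as probable underestimates, however straight they are. No general correction exists, so assay unlabelled sister cultures to find native capacity.

For paired measurements, use matrix-targeted GFP, which has no detectable effect on the rate. Apply CellLight Mitochondria-GFP at the manufacturer's dose for 24 hours at 37 °C. Image evenly labelled cells and divide mitochondrial volume by cell volume to obtain volume density. Then record optical density at 570 nm, fit the linear period and subtract the succinate-free slope. Divide by 26,478 M⁻¹ cm⁻¹, by path length in centimetres and by volume density.

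Keep one label throughout, because GFP gives higher volume densities than MitoTracker Red. The evidence covers one Green dose in airway smooth muscle, so compare labelled, imaged cells with unlabelled controls, using 20–30 of each.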